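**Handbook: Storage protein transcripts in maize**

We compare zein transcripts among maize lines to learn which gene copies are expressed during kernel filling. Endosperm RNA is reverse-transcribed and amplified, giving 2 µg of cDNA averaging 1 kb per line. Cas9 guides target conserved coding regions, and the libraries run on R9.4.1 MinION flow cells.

A quick run with phosphatase alone would yield so little that you might wrongly blame the guides. This input holds about 6 pmol of ends, whose 3′ hydroxyls probably capture adapters that then tie up most pores.

1. **Cap existing ends, because this matters most.** Incubate the cDNA with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL of transferase buffer for two hours at 37 °C. Heat for 20 minutes at 75 °C and bead-purify.
2. **Dephosphorylate, inactivate the phosphatase, then cut.** This order reserves ligation for fresh cuts.
3. **Digest Cas9 with thermolabile protease, then heat-inactivate.** Bound Cas9 hides one side of each cut, and removing it can give about four times the data.
4. **Add dA tails, ligate and clean up.** Use 0.4× beads and Short Fragment Buffer to remove free adapter. Washing cannot replace capping.
5. **Watch the first half hour, since performance in maize is unconfirmed.** Lingering adapter suggests incomplete capping, while empty pores suggest scarce adapted target.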